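In mice that carry both rtTA and a Tet-responsive CreER at Rosa26, doxycycline has to start early in embryogenesis to label retinal ganglion cells. Starting after about embryonic day 5 (E5) gives few or no labeled cells, even with sensitive reporters and a large dose of 4-hydroxytamoxifen (4HT). The obvious plan, giving doxycycline a few days before 4HT and raising 4HT if nothing appears, can therefore leave a whole dose series blank.

The cause is not established. The Tet system may become epigenetically silenced unless it is activated early, or a late start may simply give too little exposure to build up CreER.

Either way, schedule doxycycline from the plug date, because a visible pregnancy is already too late. Continuous exposure from conception (E0) or before gives dose-dependent labeling, but also some recombination without 4HT, so you lose some control of timing.

For sparse labeling, meaning 1–50 cells per retina, a workable schedule is to start doxycycline at E2–E4 and give the mother one intraperitoneal 4HT injection at E10–E12. The window is approximate, labeling within it depends on dose, and some regimens label nothing. Doxycycline amounts to test are 0.5–2 mg/mL in drinking water, 1.75 mg/g in food, or both. Even with a regimen that works, allow for about a third of retinas being blank.

Run a pilot before committing animals. Compare starts at E0, at E2–E4 and after E5, keeping the doxycycline concentration and the 4HT dose and day fixed, with doxycycline-only litters for each schedule. Count labeled cells, because some reporters stain axon bundles faintly without any recombination. If a schedule's controls contain labeled cells, you cannot date its recombination to the injection. First try less doxycycline or a later start within the window, and check that useful labeling survives. If even the E0 start with 4HT is blank, check the doses, drug delivery, driver and reporter. Labeled cells sometimes form clusters, even with 4HT after E11, so do not assume that a cluster is one recombination event.

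Whether the same deadline holds for other Tet-CreER loci, cell-type-specific rtTA drivers or non-neural tissues is not established, so compare early and late starts there too. Recalibrate for each reporter, since sensitivities can differ widely. CreER without Tet control has no doxycycline window.

If retinas are blank, check the doxycycline start date before raising 4HT. Choose a start and doses that give usable labeling in your pilot, with no labeled cells in the matching doxycycline-only controls.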